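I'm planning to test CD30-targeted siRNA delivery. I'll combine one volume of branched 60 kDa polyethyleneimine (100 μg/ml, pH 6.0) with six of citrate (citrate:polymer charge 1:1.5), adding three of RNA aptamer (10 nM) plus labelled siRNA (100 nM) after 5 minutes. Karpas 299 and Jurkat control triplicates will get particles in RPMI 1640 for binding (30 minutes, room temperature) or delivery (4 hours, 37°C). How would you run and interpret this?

Let's follow the siRNA from the mixing tube. Taking your concentrations as those in the three added volumes, we have 30 nM siRNA, 3 nM aptamer and 10 μg/ml polymer. Polymer is in large excess, so little RNA should remain free.

Next we enter RPMI, where salt could loosen citrate bridges or encourage clumping. To spoil the assay, it must release or sediment much of the RNA within hours. RNA grips branched polyethyleneimine through many contacts that ordinarily survive physiological salt, and dilution slows collisions, so wholesale loss is unlikely. We can confirm size in medium at 30 minutes and four hours.

At the membrane, leftover positive charge could bind either cell line. Citrate offsets much of that charge, but we should expect some background, increasing with dose. Jurkat cells estimate it, and scrambled-aptamer particles on Karpas 299 separate targeting from differences in stickiness.

Finally, our label may stay outside, enter endosomes or reach the cytosol. Flow cytometry counts all three, and the surface share could be substantial even after four hours.

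So we run your plan with fresh particles, titrating from roughly 0.3 μg/ml final polymer, washing identically and gating on live single cells. For delivery, we add confocal sections or a validated surface quench. We expect stronger binding and uptake in CD30-positive Karpas 299 than in Jurkat, and we call that targeting if the advantage disappears with scrambled aptamer. Internal fluorescence establishes uptake, while a claim of functional delivery needs knockdown against an irrelevant siRNA.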